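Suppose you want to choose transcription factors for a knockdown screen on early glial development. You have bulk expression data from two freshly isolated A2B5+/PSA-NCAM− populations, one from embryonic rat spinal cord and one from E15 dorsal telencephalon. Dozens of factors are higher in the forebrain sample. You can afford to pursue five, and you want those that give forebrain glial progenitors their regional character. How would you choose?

Ordinarily you would rank by fold change, but here that selects neuronal genes. Roughly four in five of those forebrain cells are postmitotic neurons, which share the sorting phenotype and pass even the strictest gates. So rebuild the comparison first. Give both isolates about seven days on fibronectin/laminin in defined, serum-free medium with 10 ng/mL bFGF, passaging twice and discarding floaters. Neurons stick badly and die off. Verify that βIII-tubulin staining has disappeared, profile again, and then pick your five, remembering that they now describe cultured progenitors.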